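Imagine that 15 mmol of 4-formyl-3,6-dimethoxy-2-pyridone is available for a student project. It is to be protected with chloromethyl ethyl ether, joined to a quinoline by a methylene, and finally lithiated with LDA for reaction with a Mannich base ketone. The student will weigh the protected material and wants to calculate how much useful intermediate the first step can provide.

Protect with diisopropylethylamine in DMF, leaving silver out. The weighed product can arise from attack at oxygen or nitrogen, but only the O-isomer's derivative adds to this ketone. Hence useful amount = total protected product × O-fraction.

Traditional silver carbonate in benzene alkylates nitrogen alone, making that fraction zero. DMF gives about 4/(4 + 1) = 0.8, so the ceiling is 12 mmol, with around 10.5 mmol expected after chromatography.

In a hood, combine the pyridone, 50 mL of DMF, 30 mmol of amine and lastly 45 mmol of the carcinogenic chloride. Stir for 3 hours at room temperature, isolate the O-ether and continue with it.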